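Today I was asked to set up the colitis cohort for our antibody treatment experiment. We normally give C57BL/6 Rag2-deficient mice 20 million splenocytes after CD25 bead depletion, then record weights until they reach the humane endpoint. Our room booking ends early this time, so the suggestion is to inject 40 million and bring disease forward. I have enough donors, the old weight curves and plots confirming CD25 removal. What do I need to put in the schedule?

My instinct says that the same mixture at twice the dose should work at least as fast. But that assumes the starting ratio of effectors to regulatory T cells (Tregs) decides things. Tregs are rebuilt after transfer, partly by conversion of conventional cells, and absolute numbers matter. About 6 million conventional CD4 cells can protect when accompanied by B cells and the CD25−Foxp3+ cells that beads miss. At 40 million splenocytes, most of my mice might never get sick.

First, I will stain the depleted suspension for CD4, CD25, Foxp3 and CD19, and multiply each fraction by the viable cells per mouse. If conventional CD4 cells make up 15%, doubling takes me from 3 million to 6 million. Ten million B cells and residual Foxp3+ cells at about 1% of CD4 cells are enough to complete the combination, and I will probably have both.

So the treatment cohort stays near 3 million CD4+CD25− cells, or roughly 20 million splenocytes. That is the decision that matters most. If we really need more T cells, I will remove B cells or purify CD4 cells. Sorting out Foxp3+ cells from reporter donors would also remove protection, but risks deaths before four weeks.

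Any new dose gets a pilot beside the old one. I will book histology for about day 28, because a humane endpoint may never arrive.

I will also measure Foxp3+ cells among blood CD4 cells on days 14 and 28. By the later bleed, roughly 3–4% points toward disease and 8–9% toward protection, though these are not validated cutoffs. Sections must decide, since weight gain and plentiful total Tregs can accompany severe colitis. Congenic markers would let me follow the converted Tregs separately.

The evidence is thin and intermediate doses are unmapped. Our microbiota and depletion efficiency could move the threshold, so I cannot assume that 30 million is a safe compromise.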